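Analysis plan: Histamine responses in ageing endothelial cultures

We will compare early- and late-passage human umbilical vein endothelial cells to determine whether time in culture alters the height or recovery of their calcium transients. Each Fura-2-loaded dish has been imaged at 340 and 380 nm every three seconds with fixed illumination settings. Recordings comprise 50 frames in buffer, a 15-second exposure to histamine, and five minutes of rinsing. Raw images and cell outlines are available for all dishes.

The two excitation signals need not fade in step, so the ratio can wander within minutes. Constant baseline subtraction would leave this trend in the data, with downward drift reducing peaks and shortening apparent recovery, and upward drift doing the reverse. We will therefore process each dish as follows.

1. We will align the images, subtract background at each wavelength, and compute ratios for individual cells and for the whole cell-covered field.

2. We will fit D(t) = a·exp(−bt) to the field average over the 50 buffer frames, leaving the sign of b unconstrained. No frames from the end of rinsing will contribute. Calcium often remains high there, and fitting those frames would remove genuine signal.

3. We will extrapolate D through the last frame and convert each cell's ratio R to Rc(t) = R(t)·D(0)/D(t), which retains ratio units.

4. Each cell's baseline will then be the mean of its corrected buffer values, after rejection of points beyond two standard deviations. This will be subtracted from Rc.

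5. We will locate the peak A at time tp and fit the decline with A·exp[−(t − tp)/τ]. We will report A, the rate constant 1/τ, and the initial recovery rate A/τ in ratio units per second. Because this model is approximate, residuals will be inspected. A constant may be added for a plateau, but will not substitute for step 3.

6. We will check that corrected baselines are level and that histamine-insensitive cells remain so throughout. Repeating the analysis at the uncertainty limits of b will show how far A and τ depend on the extrapolation. Long decay times in dim or weakly responding cells will be flagged as possibly dominated by noise.

Correction may be omitted where total projected drift is negligible relative to the smallest response. Dishes with spontaneous activity before histamine, or very few usable buffer frames, will be reported as not reliably correctable.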